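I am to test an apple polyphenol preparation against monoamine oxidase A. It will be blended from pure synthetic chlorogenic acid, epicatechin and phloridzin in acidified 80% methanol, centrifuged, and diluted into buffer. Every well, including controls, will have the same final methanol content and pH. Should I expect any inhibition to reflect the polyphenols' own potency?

The obvious worry is that acid or methanol will harm the enzyme, but the controls match both.

More interesting is that I will be giving one class of compounds credit for everything a liquid does. That goes wrong when something else feeds the same readout. In yeast nuclei, for instance, a stain used to follow DNA trimming also lights up unrelated clumps, so total brightness should overstate trimming. With apple flesh extracted in this solvent, the extra contributor is thaumatin-like protein, which survives clarification, runs near 33 kDa, and gives a fraction that inhibits my enzyme. Such extracts need a gel and a separation.

But that protein has to come from fruit, and my ingredients are synthetic. There is no source for it. I expect any inhibition to belong to the blend, so I will run the ordinary dilution series and report potency against polyphenol concentration.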